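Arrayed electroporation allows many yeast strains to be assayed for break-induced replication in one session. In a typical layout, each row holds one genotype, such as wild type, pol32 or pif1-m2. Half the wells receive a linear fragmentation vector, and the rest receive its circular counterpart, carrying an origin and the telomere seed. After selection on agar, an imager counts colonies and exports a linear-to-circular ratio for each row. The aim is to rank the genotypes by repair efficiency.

Replace the circle in every row with a CEN/ARS plasmid carrying the same marker and no telomeric sequence. Although it needs no repair, a seed-bearing circle can fail to transform pif1-m2, making the exported ratio undefined or misleadingly high. Deliver equal DNA amounts, correct counts for the fraction plated, and divide linear-vector colonies by seed-free colonies. Include fresh wild-type wells, because a different reference plasmid shifts the efficiencies and makes earlier baselines unusable. This failure is documented for only one vector in S288C, so pilot both circles on your instrument.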